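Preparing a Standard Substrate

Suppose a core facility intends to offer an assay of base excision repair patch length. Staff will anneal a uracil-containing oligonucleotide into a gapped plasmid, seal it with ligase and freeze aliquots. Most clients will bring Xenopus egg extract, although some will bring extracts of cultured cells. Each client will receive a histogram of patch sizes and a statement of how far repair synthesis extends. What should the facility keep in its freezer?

Sealing with ligase yields a relaxed circle. In egg extract, a uracil substrate limited to two-nucleotide patches when relaxed exceeds that length in about two-thirds of repairs when negatively supercoiled. Whether or not altered protein assembly is responsible, a relaxed stock alone could give clients a false ceiling. The effect can be modest in other extracts, so each needs its own comparison. The facility should supercoil half its preparation with gyrase, mock-treat the remainder, verify both on a chloroquine gel, and supply the pair for assay at matched DNA and extract concentrations.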